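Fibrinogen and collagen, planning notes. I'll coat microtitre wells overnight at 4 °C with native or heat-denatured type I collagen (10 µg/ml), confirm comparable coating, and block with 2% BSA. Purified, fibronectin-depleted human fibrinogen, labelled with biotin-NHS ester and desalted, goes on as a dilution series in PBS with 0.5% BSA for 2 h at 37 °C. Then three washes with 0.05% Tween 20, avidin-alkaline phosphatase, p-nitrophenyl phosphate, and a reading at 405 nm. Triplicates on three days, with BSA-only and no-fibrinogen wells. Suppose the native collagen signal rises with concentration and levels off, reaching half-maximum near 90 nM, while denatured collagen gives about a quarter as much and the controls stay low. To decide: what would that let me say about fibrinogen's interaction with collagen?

Let's first ask whether the label could create the binding. Biotinylation neutralises lysines and adds small hydrophobic groups, so heavy labelling can make a protein sticky. But ordinary labelling changes little of a 340 kDa molecule, and general stickiness should also show on BSA and denatured collagen. To explain our curve, biotin would have to create a saturable interaction that favours folded collagen about fourfold, which is unlikely. Competition with unlabelled fibrinogen would be a simple confirmation.

Next, could something else explain that preference? We have checked that coating is comparable, and we have depleted fibronectin, the obvious bridging contaminant. Residual fibronectin would also tend to favour denatured collagen, the opposite of what we see.

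Then we have the 90 nM, roughly 30 µg/ml. Washing disturbs equilibrium, and a dimeric protein can grip a coated surface at more than one point, so this number describes the assay and may differ from a solution dissociation constant.

We can therefore say that fibrinogen binds immobilised type I collagen saturably and apparently directly, with half-maximal binding near 90 nM and a clear preference for the native triple-helical form. The binding site, stoichiometry and importance in plasma remain open.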